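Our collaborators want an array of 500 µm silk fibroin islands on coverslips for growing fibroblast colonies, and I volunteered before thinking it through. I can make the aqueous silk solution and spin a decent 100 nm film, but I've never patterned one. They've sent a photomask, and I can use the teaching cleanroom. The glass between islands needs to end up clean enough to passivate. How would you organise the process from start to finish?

I'd coat the whole coverslip, protect the islands with photoresist and etch the rest with oxygen plasma, which leaves clean glass. Positive resist needs opaque islands on the mask, so check that first. If they're clear, use an image reversal resist.

- Clean the coverslips and spin your silk. Treat with 90% methanol for 30 minutes to make it insoluble, then dry.
- Spin about 1.3 µm of S1813 or similar and bake at 95 °C for two minutes, using a carrier wafer for support.
- Expose and develop, keeping development brief because alkali attacks silk.
- Etch in oxygen, starting around 50 to 100 W. Time clearance on a spare film and add 30%, checking that the resist survives.
- Strip in acetone, then rinse in isopropanol and water without sonication.
- Disinfect in 70% ethanol, rinse and promptly passivate, for example with 0.1 mg/mL PLL-g-PEG in HEPES for 30 to 60 minutes.

Water should wet the cleared glass evenly. If islands lift, prime with APTES before coating. Without a plasma etcher, cast silk through a PDMS stencil moulded using your mask, accepting less uniform thickness.

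Have your collaborators seed a few coverslips first, since the passivant can also coat silk. If attachment suffers, try passivating before stripping the resist, and confirm that the background still repels cells.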